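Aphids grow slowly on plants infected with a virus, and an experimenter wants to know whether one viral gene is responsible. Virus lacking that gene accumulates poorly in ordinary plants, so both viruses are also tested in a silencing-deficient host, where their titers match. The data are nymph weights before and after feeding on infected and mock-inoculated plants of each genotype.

Start from what the balance measures. Relative growth rate, (ln final weight − ln initial weight)/days, depends on how much an aphid eats and how well it grows on that food. Deterrence lowers the first and toxicity the second, so either can give the same rate.

The host mutation alters plant defenses as well as titer, and can swap one cause for the other. Matching growth therefore neither vouches for the mutant nor clears the gene.

Two possible causes call for further observations, covering mock, intact and deletion treatments in both hosts. Estimate phloem ingestion time from 12-hour electrical penetration graphs. Test for lasting harm by moving weighed aphids to healthy wild-type plants and comparing their growth with transferred mocks from the same genotype.

Deterred aphids should ingest less and recover. Poisoned aphids should ingest at least normally and fail to recover. Other patterns decide nothing.

Since the aim is to explain normal infection, intact virus in wild type sets the reference. If the deletion virus reproduces that mechanism at restored titer, the gene is unnecessary as its trigger, though it may support accumulation.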